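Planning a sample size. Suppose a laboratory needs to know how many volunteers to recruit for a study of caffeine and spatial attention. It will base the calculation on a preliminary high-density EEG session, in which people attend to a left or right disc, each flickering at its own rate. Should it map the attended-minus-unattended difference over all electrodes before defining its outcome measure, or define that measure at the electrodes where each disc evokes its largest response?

Map the difference first. The strongest electrodes, even when chosen from pooled conditions, need not be where attention acts. In scalp current density with constant lower-field flicker, 10 Hz left and 12 Hz right, responses peak contralaterally but attention's increase appears ipsilaterally. Other displays may share this separation, leaving recruitment based on sites that miss the effect. Run a two-tailed, whole-scalp cluster-based permutation test for each frequency. Then fix the resulting region for the caffeine study, and calculate the sample size from held-out data, since selection inflates effect estimates.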